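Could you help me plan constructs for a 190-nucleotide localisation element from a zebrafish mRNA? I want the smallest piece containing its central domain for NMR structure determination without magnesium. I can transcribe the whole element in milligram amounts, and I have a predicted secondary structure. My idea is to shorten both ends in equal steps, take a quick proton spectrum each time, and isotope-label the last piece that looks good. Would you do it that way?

A quick pass could leave you labelling a needlessly long RNA, or one whose sharp peaks come from the wrong base pairs. In mouse AS-Uchl1 inverted SINE B2 RNA without magnesium, taking 30 nucleotides off each end disrupts the core, but further 3′ trimming restores its pairing. Stopping at the failure leaves nearly 40 unnecessary nucleotides. Whether your element behaves similarly is an open question, so let the whole element judge each candidate.

1. Record a 1D imino proton spectrum of the whole element as a fingerprint of its base pairing. Start with 20 mM MES, pH 6.0, 50 mM NaCl and 8% D2O at 298 K.

2. Make fragments lacking 10, 20, 30 and 40 nucleotides from each end. Count any extra nucleotides introduced by transcription as part of the construct.

3. Overlay each spectrum on the reference, with buffer, temperature and concentration matched. A fragment passes if the central domain's peaks remain and no new ones appear.

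4. Assign missing peaks with a 2D imino NOESY, which connects neighbouring base pairs. Losing pairs you deleted is expected, whereas losing pairs within the retained domain counts as failure.

5. For a failing fragment, test for dimers by dilution or on a native gel. The first remedy to try is annealing, although it leaves the mouse RNA's spectra unchanged.

6. If the mismatch stays, keep going. Hold one end fixed and move the other both inward and outward, then swap ends. This step matters most, because equal cuts never sample an asymmetric core.

7. Wherever neighbouring constructs disagree, make intermediates. Since you want the minimum, finish in single-nucleotide steps.

8. Overlay the finalist's NOESY on that of the whole element. Agreement supports the same pairing without proving the same tertiary structure, and any claim about localisation needs its own assay.

Use your prediction to suggest additional boundaries, and spend the isotopes on the shortest fragment that passes step 8.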